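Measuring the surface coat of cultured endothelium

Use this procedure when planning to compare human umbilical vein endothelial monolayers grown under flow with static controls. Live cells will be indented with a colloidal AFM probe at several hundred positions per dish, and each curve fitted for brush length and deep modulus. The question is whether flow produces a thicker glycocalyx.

1. Plot log deep modulus against log length before averaging. On mouse aorta, depleted sites form a short cluster roughly five times stiffer than covered sites. Cultures may split likewise, and wider coverage would then pass for a thicker coat.

2. When there are two clusters, incubate a sister dish for 2 h with hyaluronidase at 5 U/ml. A shift of curves into the short, stiff cluster, with both centers nearly unchanged, ties it to coat loss. Without that pattern, stain for glycocalyx before naming the clusters.

3. For confirmed clusters, begin by trying to classify the curves. A two-component Gaussian mixture on both logarithms is one choice, and it avoids a hand-drawn cutoff.

4. Record the covered fraction, and take length from covered sites alone. If, as seems likeliest, the short values arise from cells stiffening with depth, they are not coat thicknesses.

5. Pool dishes with just one long, soft cluster, since there is nothing to separate. Credit flow with thickening only when length at covered sites increases.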